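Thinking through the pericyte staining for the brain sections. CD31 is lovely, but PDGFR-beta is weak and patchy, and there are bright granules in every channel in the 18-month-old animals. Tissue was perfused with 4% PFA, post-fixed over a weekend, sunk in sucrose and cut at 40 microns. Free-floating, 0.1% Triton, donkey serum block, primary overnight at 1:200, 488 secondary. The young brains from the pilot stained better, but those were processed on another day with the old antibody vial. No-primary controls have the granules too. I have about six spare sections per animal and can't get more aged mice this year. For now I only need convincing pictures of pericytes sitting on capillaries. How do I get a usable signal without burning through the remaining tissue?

The granules are almost certainly lipofuscin, and the weak PDGFR-beta is most likely from the long post-fix, though the new vial is also suspect. I'd combine antigen retrieval, a far-red secondary and a quencher.

Halve two aged sections and compare retrieval against none, with PDGFR-beta on one pair and CD13, a good alternative pericyte marker, on the other. Include a young pilot section with your original protocol. If that now stains poorly, suspect the vial.

- Retrieve in 10 mM citrate, pH 6, at 80°C for 20 to 30 minutes, and check that CD31 survives.
- Raise Triton to 0.3% and incubate the primary at 1:100 for 48 to 72 hours at 4°C.
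- Use a 647 secondary for the pericytes, where autofluorescence is lower, and 568 for CD31.
- After staining, apply TrueBlack at 1x in 70% ethanol for about 30 seconds, rinse in PBS and use aqueous mountant. Avoid detergent afterwards, since it strips the quencher. Sudan Black at 0.1% also works, but can add far-red background.

If citrate fails, try Tris-EDTA at pH 9 before committing more tissue.

Take confocal stacks at 40x or 63x with DAPI, looking for nucleated cell bodies bulging from capillaries under 10 microns wide. Image the empty 488 channel too, as it will identify any remaining lipofuscin.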